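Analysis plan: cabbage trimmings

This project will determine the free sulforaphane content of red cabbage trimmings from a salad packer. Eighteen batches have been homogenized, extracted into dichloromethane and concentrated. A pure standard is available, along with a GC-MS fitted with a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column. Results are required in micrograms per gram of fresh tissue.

The oven program takes priority. Sulforaphane spends minutes in the column, where a continuous ramp can convert it to 3-butenyl isothiocyanate (3-BITC) even if the inlet is cool.

1. We will use helium at 1.5 mL/min. The oven will stay at 60 °C for 1 minute, rise at 10 °C/min to 150 °C and remain there for 14 minutes, or longer if needed for sulforaphane to elute completely. It will then rise at 20 °C/min to 280 °C for a 10-minute bake.

2. Injections will be made at 225 °C with a 20:1 split, which should keep inlet loss below 1%. Splitless injection could cost about a fifth of the analyte. The transfer line will stay at 250–290 °C because passage through it is very brief.

3. Before any samples, we will acquire the pure standard in full scan and inspect m/z 113 over the entire run. A hump or raised baseline ahead of sulforaphane with the 3-BITC spectrum will require a lower elution temperature. An excessive sharp peak at the early 3-BITC position will require more split or a cooler inlet.

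4. Only when no hump remains will we estimate percent degradation from peak areas, as 100 × A(3-BITC) / [A(3-BITC) + A(sulforaphane)]. The target is below 1%. Applying this to the sharp peak while a hump persists could pass a failing method.

5. Calibration will span the sample range, with 2,6-dimethylphenyl isothiocyanate as internal standard. Extracts below the quantitation limit, expected near 25 µg/mL, will go to LC-MS/MS. Concentrations will be multiplied by extract volume and divided by tissue mass. Results will exclude protein-bound sulforaphane and unhydrolyzed glucoraphanin.

These settings are not fully validated, and the size of column losses is uncertain. Any faster program must match the 150 °C hold in both absence of a hump and response relative to the internal standard.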